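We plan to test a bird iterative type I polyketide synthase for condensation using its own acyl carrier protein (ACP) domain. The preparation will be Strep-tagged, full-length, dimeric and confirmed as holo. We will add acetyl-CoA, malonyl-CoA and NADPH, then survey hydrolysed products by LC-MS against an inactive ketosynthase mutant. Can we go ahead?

**Best answer:** With a purified system, check whether any part has lost neighbours that it needs for binding. A nanobody that recognises a histone pair, for example, can miss either histone alone. Likewise, an ACP cut out of this kind of synthase can load normally yet give no condensation product, possibly because it is no longer tethered. Fragment assays therefore warrant a comparison with free-standing *E. coli* ACP.

That problem requires a cut, and your protein is full-length. The carrier retains its linkers and all its neighbouring domains, so there is no reason to add another. Go ahead with the built-in ACP and your mutant control.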